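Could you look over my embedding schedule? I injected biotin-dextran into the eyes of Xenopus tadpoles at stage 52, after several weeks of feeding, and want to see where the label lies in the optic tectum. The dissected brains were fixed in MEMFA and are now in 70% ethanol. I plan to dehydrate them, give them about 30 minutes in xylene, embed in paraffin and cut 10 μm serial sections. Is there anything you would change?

Keep your schedule. The Xenopus specimens that call for a different one are whole blastulae and gastrulae, whose cells are packed with yolk. For those, 12–16 hours in xylene followed by an hour in wax at 65°C is reported to improve sectioning, possibly because dense yolk is slow to give up its alcohol.

Your tadpoles have been feeding for weeks, and their brains have long since used up their yolk. Overnight clearing has no demonstrated benefit in such tissue, so the usual warning that prolonged xylene causes brittleness should guide you.

Finish dehydration in absolute alcohol, then clear for your planned 30 minutes, checking that the brains turn evenly translucent. Infiltrate with paraffin as you normally do. Orient every brain the same way in its mould, so that you can compare positions in the tectum, and cut at 10 μm. Take one spare brain through sectioning and streptavidin detection first. If it ribbons smoothly and the label shows clearly, process the remainder in the same way.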